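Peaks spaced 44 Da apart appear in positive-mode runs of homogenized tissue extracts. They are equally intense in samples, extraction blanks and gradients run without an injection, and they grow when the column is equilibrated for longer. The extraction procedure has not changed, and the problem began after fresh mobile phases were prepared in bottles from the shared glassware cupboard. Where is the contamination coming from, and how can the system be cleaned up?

This is almost certainly polyethylene glycol or a related ethoxylated surfactant from detergent residue in the shared bottles. The 44.026 Da spacing is their signature, and growth with equilibration time means the material is collecting on the column from the mobile phase, most likely the aqueous one. A contaminated solvent or additive is the next suspect.

Make fresh phases with unopened LC-MS solvents and additive in new or never-detergent-washed glass, rinsed with water, methanol and the solvent itself. Replace the inlet filters, which hold on to surfactant.

Disconnect the column and flush every channel to waste with water, then 50:50 isopropanol and water, then isopropanol, for about 30 minutes each, before returning to mobile phase. Replace any needle wash made in those bottles. Fit a new guard and wash the column to waste with at least 20 volumes each of acetonitrile and isopropanol, slowing the flow for the latter.

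Then compare no-injection gradients after 5 and 30 minutes of equilibration. If the peaks still grow, contamination remains upstream, so change the water source, then the additive, and flush again. If they persist without growing, try another column. Clean the source if the ions remain during direct infusion of clean solvent.

Keep dedicated LC-MS bottles out of the communal wash, and rerun important samples, since PEG suppresses coeluting analytes.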